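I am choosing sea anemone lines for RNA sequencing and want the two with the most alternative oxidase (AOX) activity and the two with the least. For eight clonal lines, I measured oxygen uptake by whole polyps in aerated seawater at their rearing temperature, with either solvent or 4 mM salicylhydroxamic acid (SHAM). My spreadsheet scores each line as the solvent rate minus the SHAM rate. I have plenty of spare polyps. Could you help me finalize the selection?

Replace those scores before choosing. SHAM alone can raise oxygen uptake in unstressed animals, sometimes more than doubling it, so your lowest-ranked lines may simply be the most stimulated. Rank them by what SHAM removes when cyanide (KCN) is present.

First, pilot several SHAM doses with and without KCN, and take the lowest that maximally suppresses cyanide-resistant uptake. Reports of stimulation are mixed, so use this pilot to check your own polyps.

Next, give each line solvent, SHAM, KCN and both drugs, with about ten polyps per group. Match solvent, pH and exposure time, and subtract each treatment's animal-free blank. Model the drug-by-line interaction, accounting for mass and run date.

Score each line as rate(KCN) − rate(KCN + SHAM), with a confidence interval, and list the rate under both drugs as residual consumption. Sequence the extremes only if they clearly differ.

Describe your groups as high and low in apparent AOX capacity. The score still depends on SHAM's specificity, and measuring normal AOX activity would require oxygen isotope discrimination.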